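The EEG change response is used to establish how small a flutter in stimulation a cochlear-implant user's brain registers. For unknown reasons, it usually disappears below the strongest flutter, even when a second response shows the brain still tracking it.

A standard trout score is used to establish whether a vaccine does harm. Because it mainly grades internal adhesions, fish with fluid-filled bellies or pigment spots can pass. The two cases share a logic, with no common mechanism implied: one particular sign is missing, and the underlying condition is wrongly dismissed.

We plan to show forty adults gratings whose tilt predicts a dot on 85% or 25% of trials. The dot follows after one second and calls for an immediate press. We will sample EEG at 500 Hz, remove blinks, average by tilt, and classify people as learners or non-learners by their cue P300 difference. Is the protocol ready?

This classification also hangs on one sign, so anyone who learns without producing it will be missed.

- **Condition sought:** encoding, tissue damage, knowledge of the tilts.
- **Sign demanded:** change response, adhesions, enlarged P300.
- **Cases missed:** shallow flutter, pigmented fish, and probably learners who seldom prepare.

Learners could thus be undercounted. In informed participants, the P300 increase can track whether they act on a given cue. This has not held in every laboratory, so add a check before starting.

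Ask participants for the rule, and analyse those who can report it separately. Within each, pair high- and low-probability trials whose response times agree within 5, 10 and 15 ms. Next compare the fastest and slowest thirds of high-probability trials. If the matched difference vanishes while the speed difference mirrors the original, label the P300 as cue use and classify learners by report or forced choice.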